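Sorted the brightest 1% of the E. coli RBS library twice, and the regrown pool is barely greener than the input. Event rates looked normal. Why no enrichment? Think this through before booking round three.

My best bet is that the top 1% were bright for reasons they don't inherit, mainly size, clumping or expression noise. Normal event rates don't rule that out. Two rounds should have enriched real variants strongly, so I'll hold off on booking.

- I may have selected big cells and doublets. I'll backgate the saved events, and if the bright ones sit high in scatter or pulse width, I'll use a tight singlet gate and sort on GFP relative to scatter.

- Strong variants may be losing during regrowth, since a costly RBS can give back its gain overnight. I'd recover with the promoter off if it's inducible, keep selection on, grow briefly at 30 °C and induce only before sorting.

- The library may have little real range. If its spread matches a single clone's, I'm sorting noise. Sequencing the input across the RBS will show whether it's mostly parent and needs rebuilding.

- The sorter may be depositing the wrong cells. Dim bacteria below the trigger threshold can ride along unseen, so I'd trigger on side scatter, dilute further, use purity mode and have the drop delay checked.

First I'll grow the input, both sorted pools and a single clone side by side, and measure them at the same OD and settings, in case the comparison itself hid a shift. I'll also plate the round two pool, measure 24 to 48 colonies and sequence a dozen. Strong RBSs with broken GFP or promoters would indicate burden, while uniformly parental sequences would implicate the library.

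If that doesn't settle it, I'll book a short test with a bright clone spiked at 1% into dark cells, then rerun and plate the sorted fraction immediately. Poor purity means the sorter, while good purity that fades with growth means competition.

For round three, I'll sort some cells directly onto agar so they can't compete. If the library is small, screening a few hundred colonies may replace sorting altogether.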